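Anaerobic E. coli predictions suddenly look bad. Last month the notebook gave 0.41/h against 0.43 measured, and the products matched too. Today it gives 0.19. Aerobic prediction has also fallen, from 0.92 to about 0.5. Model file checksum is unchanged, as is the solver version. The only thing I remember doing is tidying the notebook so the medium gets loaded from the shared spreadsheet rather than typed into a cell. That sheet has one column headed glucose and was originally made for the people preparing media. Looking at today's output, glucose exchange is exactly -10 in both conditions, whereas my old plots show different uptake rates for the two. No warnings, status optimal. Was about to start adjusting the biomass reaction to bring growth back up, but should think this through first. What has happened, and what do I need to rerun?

Almost certainly I've loaded a glucose concentration, 10 g/L or 10 mM, as an uptake limit in mmol/gDW/h. Anaerobic E. coli typically takes up nearer 18, so a cap of 10 would explain roughly halved growth. The biomass reaction should stay as it is.

That probably isn't the whole story, because an uptake of 10 normally supports about 0.9/h aerobically. The loader may also have changed oxygen or another nutrient. In COBRApy, assigning model.medium closes every uptake not listed.

1. I'll recover the old cell from version history, or read the uptake rates off my old plots, and compare every exchange bound between the old and new setups.
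2. In a fresh kernel, I'll restore glucose alone, expecting 0.41/h anaerobically. If aerobic growth stays low, I'll restore oxygen, then any other uptake sitting at its limit, until I get 0.92/h.
3. If identical bounds still give different answers, I'll run the old notebook whole and look for a lost cell that set maintenance or the objective.
4. Once growth and products match, I'll rerun everything generated since the tidy, including knockouts, scans and figures, and check whether anyone else uses that loader. Earlier results should stand.

From now on, uptake bounds get their own file, with units and a column per condition, and the notebook asserts both reference growth rates.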